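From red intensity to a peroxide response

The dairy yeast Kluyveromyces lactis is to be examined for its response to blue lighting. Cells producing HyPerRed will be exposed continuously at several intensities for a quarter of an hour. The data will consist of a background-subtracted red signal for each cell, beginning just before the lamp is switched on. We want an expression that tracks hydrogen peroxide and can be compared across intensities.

Begin with what sets a cell's brightness. At time t under intensity I, write

F(t, I) = A × S(t, I) × D(t, I).

Here A is the cell's initial brightness, S is the factor by which changing peroxide alters the sensor's fluorescence, and D is the fraction of signal left after light-driven dimming. Both S and D equal 1 before exposure.

First, divide each cell's signal by its pre-exposure value. This removes A:

N(t, I) = S(t, I) × D(t, I).

It is natural to stop here, but N follows peroxide only if D stays near 1. In the budding yeast Saccharomyces cerevisiae under continuous blue light, it does not. N is constant for a couple of minutes and then drops while peroxide rises, probably because bleaching more than offsets the gain in S. D also depends on I, so N cannot rank intensities by peroxide production. Nor does fitting a decay to N isolate D, because a gradual change in S can be taken up by the fit.

Second, measure D independently. Image separate cells expressing the C199S variant at every intensity, with unchanged settings and timing. This probe is insensitive to peroxide, so its S is always 1. Divide each of these cells by its own pre-exposure value and average them to obtain C(t, I). If the two probes are dimmed in the same proportion, then

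C(t, I) = D(t, I).

Third, divide at matching time and intensity:

R(t, I) = N(t, I) / C(t, I) = S(t, I).

D cancels regardless of its physical origin. R is a relative response, with values over 1 signifying more peroxide. If N were 0.65 and C were 0.50, for instance, R would be 1.3.

The behavior seen in S. cerevisiae may not carry over to K. lactis, so examine C across the complete protocol, blue stimulus and red imaging included. Use N for conditions in which C's departure from 1 always remains much smaller than the expected response, and use R for all the rest.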